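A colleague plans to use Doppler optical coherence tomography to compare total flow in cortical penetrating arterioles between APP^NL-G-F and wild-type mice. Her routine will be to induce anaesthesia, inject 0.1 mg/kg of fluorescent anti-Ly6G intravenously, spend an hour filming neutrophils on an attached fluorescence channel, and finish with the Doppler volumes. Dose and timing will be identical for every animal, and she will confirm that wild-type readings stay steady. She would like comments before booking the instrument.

The schedule needs one important change, because treating the groups identically does not ensure that they react identically. Under anaesthesia, APP^NL-G-F mice respond to this labelling dose with increased cerebral blood flow, an increase not detected in wild-types. Her Doppler volumes would come just when the poorly perfused group may have partly caught up, making the deficit look too small. Steady wild-type readings would be expected even then, so they offer her no protection.

Reports from different labs do not all agree, and she should find out what happens in her own model animals. She can take baseline volumes, inject either the antibody or the same volume of vehicle, and repeat the volumes at the end of her normal session. Flow rising further from baseline in the antibody group would show that the label distorts her measurement.

Should she draw on any older scans made only after injection, she should call that result the deficit after anti-Ly6G and note that the untreated deficit may be larger. I recommend booking the instrument with Doppler acquisition moved ahead of the injection.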